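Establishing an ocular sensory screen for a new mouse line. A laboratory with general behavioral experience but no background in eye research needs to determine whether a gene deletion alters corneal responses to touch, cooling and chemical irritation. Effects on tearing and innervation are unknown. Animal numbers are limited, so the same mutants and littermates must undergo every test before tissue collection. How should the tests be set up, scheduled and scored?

Test from mildest to most irritating, blind to genotype, aiming for 10 to 12 sex-balanced mice per group. Practice on wild types and habituate for three days.

- On day 1, film spontaneous blinking for five minutes, then measure tears with phenol red thread for 15 seconds.
- On day 3, shorten a Cochet-Bonnet filament from 60 mm in 5 mm steps until three of five central touches evoke blinks during contact. Avoid whiskers. Film the touches and tally blinks on release separately. They may be rare in your mice, but if frequent could mask a reduced response.
- On day 5, count blinks for one minute after 5 µL saline at 33°C, then 15°C, ten minutes apart.
- On days 7 and 9, count wipes for one minute after 5 µL of 1 M NaCl and 100 µM capsaicin, respectively, testing vehicle first.
- On day 16, score fluorescein staining and collect corneas for beta III tubulin whole mounts.

Reserve one irritant-free eye for histology, because capsaicin can damage nerve endings.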